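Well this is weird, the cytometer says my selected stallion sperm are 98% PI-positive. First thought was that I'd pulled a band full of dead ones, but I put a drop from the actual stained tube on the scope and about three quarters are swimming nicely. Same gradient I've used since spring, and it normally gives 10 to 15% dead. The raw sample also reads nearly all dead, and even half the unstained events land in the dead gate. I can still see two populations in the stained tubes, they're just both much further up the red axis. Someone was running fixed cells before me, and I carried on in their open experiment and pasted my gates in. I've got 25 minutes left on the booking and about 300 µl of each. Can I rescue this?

Yes, very probably. With unstained events in the dead gate, you've almost certainly inherited a PI detector voltage that's too high for your gates.

- Open your last good sperm experiment and load its instrument settings, including compensation and threshold.
- Failing that, start a fresh experiment, clear compensation, confirm the PI channel and gate sperm on scatter. Run unstained cells on low flow, lowering the voltage until they sit near the bottom of the scale.
- Briefly run the stained raw sample and gate between the two peaks.
- Record 10,000 sperm per tube at identical settings, selected sample first. Low flow should leave plenty spare.

If time runs out, regate any saved files between the peaks for a provisional result, provided the populations remain distinct.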